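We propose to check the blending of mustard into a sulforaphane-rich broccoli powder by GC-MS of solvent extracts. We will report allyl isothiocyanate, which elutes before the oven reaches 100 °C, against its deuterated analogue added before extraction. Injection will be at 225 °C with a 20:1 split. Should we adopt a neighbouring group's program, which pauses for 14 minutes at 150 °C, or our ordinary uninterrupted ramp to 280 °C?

Evaporation of so volatile an analyte is the obvious worry, but the deuterated standard will track that loss. What made me pause was sending a heat-sensitive mixture through a hot instrument, since an analysis that drives reactions can deplete one constituent and invent another. Sulforaphane does this in a hot column, yielding 3-butenyl isothiocyanate as a broad hump ahead of its own diminished peak. Anyone measuring it should hold at 150 °C until it elutes.

To bias your result, however, that reaction would have to consume your analyte or add to its signal. Allyl isothiocyanate reaches the detector below 100 °C, before the column is hot enough to damage sulforaphane. The hump may well appear later, but it cannot change a peak that has already been recorded. The pause would lengthen every run without improving the blending figures, so use your ordinary ramp.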